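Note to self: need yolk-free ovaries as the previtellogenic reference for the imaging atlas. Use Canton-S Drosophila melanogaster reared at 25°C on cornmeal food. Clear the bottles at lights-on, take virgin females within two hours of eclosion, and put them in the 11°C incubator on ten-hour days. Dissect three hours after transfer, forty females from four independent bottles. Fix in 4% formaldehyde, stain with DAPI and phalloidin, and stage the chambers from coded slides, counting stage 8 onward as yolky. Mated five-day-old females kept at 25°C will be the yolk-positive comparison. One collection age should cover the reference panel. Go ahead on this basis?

The oldest female will be about five hours past eclosion at dissection, having spent at most two hours at 25°C and three at 11°C. Newly eclosed Drosophila melanogaster have immature ovaries whose leading chambers are generally at stage 7 or earlier, and yolk accumulation develops over the following day. These flies should be caught before it is under way.

Does the cold treatment need longer to work? Low temperature and short days come from reproductive dormancy protocols, where young females are held for weeks and the conditions must keep their ovaries immature. Three hours would not establish that state. But this reference relies on yolk not having formed yet, so neither dormancy nor a response to day length is required. The cold merely slows development, and variation in how well Canton-S maintains arrest is irrelevant over this interval.

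Could older females slip in? Clearing at lights-on and collecting within two hours bounds their age, and a missed adult would usually stand out by its darker cuticle and developed ovaries. Four bottles guard against one unusual culture, while forty females are plenty to show typical morphology.

Can yolk be judged without a yolk stain? DAPI and phalloidin show chamber size, follicle cell arrangement and the enlarging oocyte, which support conventional staging. The boundary between stages 7 and 8 takes some judgment, but coded slides limit bias, and the mated five-day-old females will supply clear vitellogenic examples. Any occasional stage 8 chamber should be caught by the scoring already planned.

The two groups differ in age, mating and temperature, which would matter if the atlas attributed their differences to one cause. It only needs to show ovaries without and with yolk. Likewise, additional collection ages would locate the onset of vitellogenesis, a question this panel does not ask.

Go ahead with the single collection age as written. It should provide the previtellogenic reference you need.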